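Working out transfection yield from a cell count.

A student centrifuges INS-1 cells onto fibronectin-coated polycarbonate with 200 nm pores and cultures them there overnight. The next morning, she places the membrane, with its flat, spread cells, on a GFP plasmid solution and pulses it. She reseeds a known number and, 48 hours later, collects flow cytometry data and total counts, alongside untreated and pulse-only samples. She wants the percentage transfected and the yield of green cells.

These data arise from a chain of events. A cell covers some pores, the pulse opens its membrane over them, and plasmid is driven inside. The cell must then survive and make enough GFP to be detected.

The first link can fail when cells are pulsed within minutes of being spun down. They probably have too little time to seal against polycarbonate, even with fibronectin, and a thin alumina coating can then help greatly. These cells, however, grew on the membrane overnight and have spread. Fibronectin is an established surface for that use, so the student can keep her membranes and do the ordinary calculation.

1. Gate single, live cells in the same way for all samples. Set the GFP threshold using untreated cells, and let b be the fraction of pulse-only cells above it.
2. Let f be the fraction of treated cells that truly express GFP. The observed positive fraction p includes those cells and the false positives among the rest, so p = f + (1 − f)b.
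3. Rearrange to obtain f = (p − b) / (1 − b). The percentage transfected is 100f.
4. If N live cells are present at 48 hours, the number of green cells is fN. With N₀ cells reseeded, the yield per reseeded cell is fN / N₀. This includes growth as well as loss.
5. Compare N / N₀ across the samples. A fall from untreated to pulse-only points to pulse damage, while a further fall with plasmid suggests plasmid toxicity. Direct counts are needed because a viability stain cannot see cells that have washed away.
6. Repeat the calculation for each independent experiment and report the mean and spread.

The resulting percentage and yield describe her protocol as it stands, and nothing in her setup calls for a different coating.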